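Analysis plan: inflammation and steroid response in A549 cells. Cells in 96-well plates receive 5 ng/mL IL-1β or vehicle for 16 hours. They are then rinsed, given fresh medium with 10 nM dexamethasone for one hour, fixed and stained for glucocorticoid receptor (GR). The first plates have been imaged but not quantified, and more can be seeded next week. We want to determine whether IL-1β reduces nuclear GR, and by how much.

A quick comparison of these plates could wrongly clear IL-1β, because the rinse removed it before the steroid arrived. Pretreated wells should read near 100% of steroid alone. A fall to about 70% appears to require both overnight exposure and cytokine during the challenge.

We will label the existing plates "pretreatment only" and run four dexamethasone arms with identical medium changes: no cytokine (S), cytokine beforehand only (P), cytokine during the challenge only (C), and cytokine in both phases (B). Vehicle and cytokine-only wells will serve as controls.

Within each independent experiment, we will express each arm as 100 × its nuclear intensity / the intensity of S. We will then estimate (B − P) − (C − S) across experiments, with a confidence interval. A negative value indicates more than additive inhibition.

A null result in P will be interpreted only against a B arm that shows inhibition, and will not exclude a small decrease. We will report nuclear, cytoplasmic and total GR separately, since receptor loss may contribute. Our expected sizes rest on limited evidence.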